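In cultured RH-strain Toxoplasma gondii tachyzoites (the fast-growing stage), strong expression of P4M or FAPP1-PH, tight-binding fluorescent probes for the lipid PtdIns4P, often creates the bright apical spot they label. The spot is distinct from the Golgi. It is a cluster of undersized vesicles holding the cargo of dense granules, a type of secretory organelle. Reading it as a normal structure maps an artefact.

Clusters appear within a day in roughly half of the vacuoles housing probe-expressing parasites. In parasites with P4M-induced clusters, secretion of the granule protein GRA3 roughly halves. Growth with P4M still looks normal over a week, so healthy-looking cultures cannot validate the probe.

The probe needs its PtdIns4P-binding site to induce clusters. It probably withholds the lipid from native proteins and stalls granule maturation, although bound probe might instead reshape or tether membranes. The same precautions apply either way.

To check your probe, stain one dish for GRA3 24 hours after transfection. Score clusters in about 50 each of bright, dim and untransfected vacuoles. Use the GRA3 channel, which reveals clusters even without a probe, and expect a background of a percent or two. A non-binding mutant such as P4M K568A is a useful extra control.

To avoid the artefact, use the weaker binder GOLPH3, which labels the Golgi and small apical vesicles. It leaves cargo distribution normal except in rare, very bright cells. Alternatively, read localization from dim P4M or FAPP1-PH cells, which show the GOLPH3 pattern. No brightness cutoff is established, so use the range where cargo staining matches probe-free parasites. Read FAPP1-PH localization live, because fixation adds diffuse signal.

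For stable lines, suppress P4M with an auxin-triggered degradation tag, in parasites expressing the auxin receptor TIR1. Auxin keeps clusters at background and clears existing ones within a day. They appear by about five hours after its removal, and a safe imaging window isn't established.

Run the check with other strains, stages, strong promoters or tight PtdIns4P binders, and adapt it for relatives such as Neospora and Plasmodium, since the effect isn't established in these cases. Ordinary imaging remains reasonable in RH tachyzoites with PLCδ or TAPP1 probes, which bind related lipids and do not cluster cargo. Micronemes and rhoptries, two other secretory organelles, also keep their normal appearance with P4M.

If clusters stay at the untransfected rate, keep your probe and compare any spot with a Golgi marker such as TgSORTLR. If they rise with brightness, treat the spot as induced, switch to dim cells or GOLPH3, and recheck.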